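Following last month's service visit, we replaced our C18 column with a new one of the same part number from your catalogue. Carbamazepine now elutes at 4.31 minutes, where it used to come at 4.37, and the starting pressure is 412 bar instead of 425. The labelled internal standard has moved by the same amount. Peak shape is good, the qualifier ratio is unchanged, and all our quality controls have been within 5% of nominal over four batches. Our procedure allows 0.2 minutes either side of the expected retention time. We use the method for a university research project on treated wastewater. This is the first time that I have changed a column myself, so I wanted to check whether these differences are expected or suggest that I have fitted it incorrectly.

Those differences are entirely normal, and nothing suggests that you fitted the column incorrectly. The retention shift is 0.06 minutes, well inside your 0.2 minute allowance, and the pressure is only about 3% lower. Columns with the same part number vary slightly in packing, and an old one that has seen wastewater extracts often runs at a higher pressure.

A poorly seated fitting would typically give broad or tailing peaks, while a leak would tend to make retention later or erratic. Your good peak shape, matching internal standard shift and four batches of passing quality controls show that the method is working, so carry on with your samples.

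A little housekeeping will help later:

1. Record the change date, serial number, pressure and retention time, and save a quality control chromatogram as your new reference.
2. Update the expected retention time to 4.31 minutes if your procedure permits, along with that of the internal standard, so the windows stay centred.
3. Keep filtering or centrifuging your extracts, and finish each batch with a high organic wash to extend the column's life.

The pressure will probably creep up with use. If you have a guard column or inline filter, replacing it will often bring the pressure back down.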